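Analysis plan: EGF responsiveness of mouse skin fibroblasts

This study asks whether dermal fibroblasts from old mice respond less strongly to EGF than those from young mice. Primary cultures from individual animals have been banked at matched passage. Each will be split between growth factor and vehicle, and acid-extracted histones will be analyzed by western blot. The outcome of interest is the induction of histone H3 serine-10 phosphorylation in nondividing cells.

**Endpoints.** The primary endpoint will be H3K9me2S10ph, with conventional H3S10ph measured in every sample. In starved human fibroblasts, the detectable EGF-induced phosphorylation lies beside dimethylated lysine 9, which prevents many H3S10ph antibodies from binding. Relying on one of those could make both age groups appear unresponsive. Loss of H3K9me2 will not serve as a proxy, since that pool is hundreds of times larger.

**Reagent acceptance.** Both phospho-antibodies will be tested on nitrocellulose bearing 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides, plus phosphorylated K9me3 and acetylated variants where obtainable. The primary probe must bind its target exclusively. Positive lysates and phosphatase treatment cannot replace this test.

**Pilot.** Results are inconsistent between laboratories and may not transfer to mouse skin. The analyst will therefore follow both marks over a time course centered on 30 minutes with 750 pM EGF. This pilot will fix the harvest time, and its variability will determine animal numbers.

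**Cultures.** Cells will be starved for about 24 hours. Cell cycle profiles must match across ages and treatments, because mitotic cells carry abundant dual mark.

**Blots.** Parallel membranes will be blocked in BSA and probed for the two marks and total H3, each within its own established linear range.

**Calculation.** Each signal will be divided by total H3. Fold change will equal that ratio divided by the mean vehicle ratio for the age group. For each mark separately, log ratios will be tested for an age-by-treatment interaction, with animal as a random effect. Intensities will not be compared between antibodies.

**Verification.** Two hours of pretreatment with 5 µM SB747651A, or MSK2 knockdown, is expected to block induction, whereas MSK1 knockdown is not. Ambiguous findings will go to mass spectrometry.

**Interpretation.** We will report no detectable response only if neither mark changes. That conclusion will cover bulk histones and will not exclude changes at individual promoters.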